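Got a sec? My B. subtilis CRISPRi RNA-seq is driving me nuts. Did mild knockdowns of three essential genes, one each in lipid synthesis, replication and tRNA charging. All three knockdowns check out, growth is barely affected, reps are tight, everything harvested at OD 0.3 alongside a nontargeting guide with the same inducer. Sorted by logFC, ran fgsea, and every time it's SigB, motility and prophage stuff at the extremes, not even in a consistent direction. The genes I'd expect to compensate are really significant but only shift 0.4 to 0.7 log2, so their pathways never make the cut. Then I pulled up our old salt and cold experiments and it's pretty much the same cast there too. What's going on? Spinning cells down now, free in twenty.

Your knockdowns are probably fine, and the ranking is the problem. SigB, motility and prophage genes swing enormously with small changes in physiology or handling (high transcriptional plasticity), so sorting by logFC puts them at the extremes of almost any experiment, including your salt and cold ones. Essential pathways tend to move within a narrow range, where 0.5 log2 can be a big response.

When you're free, rerun fgsea ranked on the Wald or moderated t statistic. That takes minutes and should lift your small, precise shifts. It may only partly help, because with tight replicates the big movers have huge statistics too.

The more direct fix is to regress plasticity out. Salt and cold aren't enough to estimate it, so get several hundred varied B. subtilis samples from iModulonDB. Drop genes under 150 bp or unexpressed in over 1% of samples, TMM-normalize, and fit each gene's SD of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). Plasticity is the residual plus the average fitted SD.

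For each knockdown, take genes with adjusted P below 0.05 and fit log10|logFC| against log10(plasticity) (span 0.5, degree 1), up and down separately. Rank on sign(logFC) × (10^residual + 10^(mean fitted value)). Magnitudes should correlate with plasticity before adjustment and not after. Skip this if they never did, or if too few genes are significant for a stable fit. It won't necessarily beat the test statistic, so report both.

Your gene sets may also be too broad. Try SubtiWiki regulons, such as FapR if the lipid target is in fatty acid or early phospholipid synthesis, and DnaA and LexA for replication. For tRNA charging, look at the T-box genes for that amino acid. There may be only a few, so plot them individually. Exclude each targeted gene and the rest of its operon, since CRISPRi repression there can cancel the compensation signal.

The convincing result is each expected regulon moving in its own knockdown and staying put in the other two. You can test that today by contrasting each knockdown with the average of the others, which is also your fallback without a compendium. I'd only grow more cells, with stronger knockdown, if nothing specific survives that comparison.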